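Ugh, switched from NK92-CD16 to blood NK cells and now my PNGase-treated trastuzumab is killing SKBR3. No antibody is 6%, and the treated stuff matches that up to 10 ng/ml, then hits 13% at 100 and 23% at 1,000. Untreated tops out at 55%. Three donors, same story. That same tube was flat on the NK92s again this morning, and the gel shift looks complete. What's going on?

Most likely your treated trastuzumab has a little CD16 activity left, which blood NK cells detect and your NK92s don't, because primary cells can respond to far less antibody. SKBR3 carry so much HER2 that weak Fc binding may add up at high doses, though that explanation is unproven. The activity could come from the deglycosylated antibody itself or from a trace of undigested material, since a gel can miss a few percent and even 0.1% gives you 1 ng/ml of active antibody at your top dose.

With one donor, compare your tube against a redigested, protein A-repurified aliquot and trastuzumab N297A or N297Q at 10 to 10,000 ng/ml, with and without a CD16-blocking Fab or F(ab')2. If redigestion removes the killing and the mutant is flat, it was the preparation, and LC-MS can check for leftover glycan. If both still kill through CD16, removing the glycan isn't enough with these effectors.

If CD16 blockade does nothing, check for endotoxin from the digest and for contaminating monocytes, which respond to it and also carry CD64. Clean up the antibody or the NK isolation accordingly.

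For a better negative, use LALA-PG trastuzumab or a F(ab')2 free of intact IgG, and confirm that it stays at baseline with blood NK cells. Your 55% still stands. Use the 6% no-antibody value as baseline and plot the treated curve separately as a weakened antibody, because subtracting it would understate your plateau. Since it is still climbing, report its top-dose lysis and the concentration shift at equal lysis instead of an EC50.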